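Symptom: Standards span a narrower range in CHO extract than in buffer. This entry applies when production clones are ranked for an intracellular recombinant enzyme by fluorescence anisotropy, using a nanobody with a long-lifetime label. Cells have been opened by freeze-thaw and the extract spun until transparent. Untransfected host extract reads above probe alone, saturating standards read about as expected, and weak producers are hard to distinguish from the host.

Treat the extract with a nuclease that cuts both DNA and RNA before adjusting the reader or accepting poorer sensitivity. Centrifugation removes debris but leaves soluble nucleic acids behind. These can hinder rotation of unbound probe, which raises the bottom of the curve. A label that emits over about 20 ns makes a small nanobody very responsive to such slowing. Matching samples by total protein misses this contribution, and blank subtraction leaves the range just as narrow.

1. Suspend 50 million cells per mL in PBS with 0.01% Triton X-100, EDTA-free protease inhibitors and 5 mM MgCl2. Avoid EDTA because it takes up the magnesium that the nuclease requires.
2. After three freeze-thaw rounds, add a Benzonase-type enzyme and hold at 37 °C for 90 minutes. Carry one portion through without enzyme.
3. Clarify at 4 °C for 20 minutes at 20,000 × g. Allow 10 minutes with probe before measuring.
4. Compare both portions against buffer using a nonbinding nanobody with the identical label. Raise the dose or time until there is no further improvement.
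5. Check on a Western blot that the product is still full length and in the supernatant. Try a colder incubation for a fragile product.
6. Build a curve below saturation by adding purified product to equally digested host extract. Use that extract to equalize the lysate content of all wells, and subtract a parallel nonbinding nanobody reading from each.
7. Take the detection limit as 3.3 times the standard deviation of digested host blanks divided by the curve's slope.

If the baseline stays high, examine extract without probe for scatter and autofluorescence, and then investigate nonspecific sticking. Extracts already poor in nucleic acids will gain little. Support for this remedy comes from HEK293T lysate, with viscosity only the presumed cause, so let step 4 establish the benefit in CHO.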